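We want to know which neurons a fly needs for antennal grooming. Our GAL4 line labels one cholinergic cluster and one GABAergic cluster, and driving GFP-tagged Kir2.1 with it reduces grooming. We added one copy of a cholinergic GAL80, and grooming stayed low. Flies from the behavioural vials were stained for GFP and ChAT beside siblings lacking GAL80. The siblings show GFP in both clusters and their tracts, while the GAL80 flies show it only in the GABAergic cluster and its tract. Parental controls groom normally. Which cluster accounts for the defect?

Take the list of silenced cells from the images of the flies you tested. Here that list contains only the GABAergic cluster, so the ordinary subtraction holds.

The reason for starting there follows from how the signal arises. GAL4 activates the effector, and GAL80 inhibits GAL4 by binding it. As a rough model, let A be the amount of GAL4 in a cell and R the amount that its GAL80 can inhibit. Then:

Active GAL4 ≈ A − R, or zero if R exceeds A.

A promoter's reported pattern suggests only that R is above zero. Subtraction by name assumes that R is at least as large as A. That can fail when the driver is strong or the GAL80 supply is weak, even in cells containing the promoter's native protein. The cells actually removed are therefore those lit without GAL80 and dark with it, which gives this procedure.

1. List the driver's cells without GAL80. Both clusters are present.
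2. Predict the loss from the native protein and the driver's strength. The ChAT-positive cluster should go dark unless it is driven strongly enough to escape.
3. Compare the exact experimental genotype with siblings, identifying cells by an independent stain. This has been done, and the GFP is on the effector itself.
4. Score fibres as well as cell bodies, since a few remaining cells are easy to miscount. The cholinergic cell bodies and their tract are both dark.
5. Add more GAL80 and image again only if unwanted cells remain. None are detectable, so no further cross is needed.
6. Interpret the behaviour using the observed pattern.

The defect persists with Kir2.1 confined to the GABAergic cluster, and the parental controls are normal. Conclude that silencing this cluster is sufficient to reduce grooming, and report the result as planned.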